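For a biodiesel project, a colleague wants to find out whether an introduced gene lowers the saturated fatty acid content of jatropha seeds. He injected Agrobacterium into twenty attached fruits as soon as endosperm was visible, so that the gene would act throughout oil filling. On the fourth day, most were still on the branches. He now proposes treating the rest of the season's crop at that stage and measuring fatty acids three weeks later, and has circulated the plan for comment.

He should hold back the crop until he knows which seed age survives for three weeks after injection. A fourth-day count cannot tell him, because abortion can continue long afterward.

Castor shows the danger. Its seeds, if injected 20–30 days after pollination, may persist for several days, but practically all fail within 20. The workable age is around 40 days, when oil is being made most rapidly, and even dilute bacteria and a pressure vent leave losses of 50–60%. Later seeds fare better but offer little synthesis to alter. That guidance is itself lightly tested, and jatropha needs its own age comparison. I recommend the following.

1. Mark flowers at pollination and dissect fruits at intervals to locate rapid oil filling and the onset of drying.
2. Choose pilot ages just before, during and just after the fastest filling. Include the gene and an empty vector at each.
3. Borrow the castor recipe as a starting point. Collect cells at an optical density of 0.2 and suspend them in an unchanged volume of MS containing 30 g/L sucrose and 100 µM acetosyringone.
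4. Enter the endosperm through the fruit wall with a 0.33 mm needle and give the seed a second hole to let pressure out. Castor receives about 300 µL, which may need adjusting for jatropha.
5. Follow every fruit, including the original twenty, for the whole three weeks, and test survivors for expression. Adopt the earliest age that delivers enough positive seeds.
6. Size the main run by dividing the required fruits by the product of the survival and expression fractions. If each were one half, fifteen usable fruits would take 60 injections per construct.
7. Compare saturated fatty acids against controls injected at that same age. Report losses for both groups, since differing survival can skew the result, and expect oil laid down earlier to mask part of any reduction.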